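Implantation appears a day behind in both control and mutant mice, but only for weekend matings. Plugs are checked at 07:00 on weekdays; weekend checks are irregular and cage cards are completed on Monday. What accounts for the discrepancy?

The weekend plugs are most likely being misdated. Both genotypes shift together, and only when checks are irregular and recorded from memory, so there is little reason to suspect a true implantation delay.

The direction of the error helps identify it:

- Embryos look a day behind when the recorded date is too early. This happens if a Sunday plug is entered as Saturday, or if the card gives the pairing date or the night of mating instead of the morning of discovery.
- Weekend staff may use a different convention, calling the plug morning day 1 when you read it as day 0.5 or day 0.
- Plugs can fall out before a late check, leaving someone to guess the date. Simply recording a plug a day late would make embryos look ahead.

Ask whoever covers weekends how they assign dates, and compare a few cards with room entry logs. Then run two or three weekends with 07:00 checks, writing the calendar date, time and initials at the cage. The lag should disappear. If it persists, check the weekend light schedule.

If nobody can cover weekends, pair mice Monday through Thursday evenings and separate them on Friday morning. Leave uncertain pregnancies out of timing analyses for both genotypes, rather than shifting their dates to fit.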